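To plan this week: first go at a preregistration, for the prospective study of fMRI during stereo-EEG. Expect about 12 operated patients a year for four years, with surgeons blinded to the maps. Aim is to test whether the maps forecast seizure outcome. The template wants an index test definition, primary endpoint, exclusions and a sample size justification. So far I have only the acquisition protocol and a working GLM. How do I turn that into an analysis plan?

Build the plan around one comparison: seizure freedom when the map's peak was removed versus when no significant cluster was.

1. For the index test, freeze the pipeline, including marking rules, haemodynamic model, threshold and how clearly the peak must dominate. Select one discharge type per patient by a fixed rule before surgery. Define concordance as the highest positive peak lying inside the cavity, measured blind to outcome. Call a spared peak with other activation resected indeterminate, since electrode dropout can demote the important cluster. This may not hold everywhere, so tabulate those outcomes separately and pool them as a sensitivity analysis.

2. Make the endpoint Engel I at 12 months, assessed blind to the maps. Report the risk difference with its confidence interval and Fisher's exact test, with predictive values secondary. Use 24 months if funding allows, to capture relapses.

3. Set exclusions for no resection or no postoperative imaging, and say how ablations and missing follow-up count. Keep scans with too few discharges, excessive motion or no dominant activation as indeterminate, with numerical limits from pilot data.

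4. Justify the sample by feasibility. Your 48 patients might yield 36 evaluable ones. Split evenly, that gives roughly 80% power only for a difference of 45 to 50 percentage points, and predictive values within about 20 points. Setting aside nondominant peaks and partial overlaps could leave only a dozen, so seek a second centre or register it as a pilot.

Draft the index test first, then have a colleague apply it to two or three pilot scans. Every question they ask is a missing rule. Finish the week by simulating power with uneven groups and indeterminate results.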